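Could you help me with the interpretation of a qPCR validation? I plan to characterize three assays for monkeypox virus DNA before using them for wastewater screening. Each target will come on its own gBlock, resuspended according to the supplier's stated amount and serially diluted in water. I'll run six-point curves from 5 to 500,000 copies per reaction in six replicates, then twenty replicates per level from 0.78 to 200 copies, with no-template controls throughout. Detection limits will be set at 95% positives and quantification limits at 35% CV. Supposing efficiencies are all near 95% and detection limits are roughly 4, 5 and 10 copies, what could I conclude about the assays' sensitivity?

Random sampling sets a floor of about three copies per reaction for 95% detection, so limits of 4, 5 and 10 are all close to the theoretical best. Their differences, however, depend on the assigned copy numbers.

Each assay has its own gBlock, quantified only from the supplier's stated amount. Errors in yield, resuspension and adsorption during dilution in water can plausibly produce twofold differences between standards, nearly the entire spread observed. A constant concentration error shifts the curve without changing its slope, so 95% efficiencies and clean controls would not reveal it. An assay apparently needing ten copies could really be receiving five.

Twenty replicates also locate the 95% point only loosely. One or two failed wells can move it by a twofold dilution step.

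All three assays can therefore be described as efficient and able to detect roughly ten nominal copies or fewer in clean material, but they cannot be ranked on these results. Ranking requires standards quantified by digital PCR, or one construct carrying all three targets, diluted with carrier and analysed with confidence intervals. Sensitivity in wastewater needs separate spiked-sample testing that includes recovery and inhibition.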